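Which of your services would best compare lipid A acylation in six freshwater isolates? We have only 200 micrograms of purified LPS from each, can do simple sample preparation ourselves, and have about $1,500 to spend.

I'm an AI assistant and don't run samples, but the service to request from a mass spectrometry core is negative-ion MALDI-TOF lipid A profiling, with MS/MS on selected peaks. It compares the number and combined length of acyl chains using little material.

1. Get a quote for six profiles in duplicate plus a control, reserving about $500 for MS/MS. That is plausible at academic rates if you prepare the samples, but ask whether interpretation is included.
2. Practice on commercial E. coli LPS, and have the core confirm that your preparation gives good signal.
3. Hydrolyze two 40 microgram portions per isolate, each in 100 microliters of 1% acetic acid at 100°C for one to two hours. This leaves 120 micrograms in reserve.
4. Compare about 2 micrograms each of treated and untreated LPS on a silver-stained gel, since some strains resist cleavage and partial release could skew the profile. If intact LPS persists, try 2%, then 4% acid for up to four hours, stopping once it disappears. Stronger acid can strip acyl chains, so treat some E. coli LPS likewise.
5. Add chloroform and methanol to reach 2:2:1.8 chloroform/methanol/water. Wash the lower phase with fresh upper phase, dry it in glass, and submit it with a reagent blank.
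6. Request positive-ion spectra for weak samples, since some environmental bacteria make phosphate-free lipid A.

LC-MS/MS is better if you need to separate isomers, though it usually costs more. GC-MS identifies the fatty acids themselves but could consume your reserve, so save it for an unresolved difference. Treat peak ratios as semiquantitative, and ask for the raw files.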